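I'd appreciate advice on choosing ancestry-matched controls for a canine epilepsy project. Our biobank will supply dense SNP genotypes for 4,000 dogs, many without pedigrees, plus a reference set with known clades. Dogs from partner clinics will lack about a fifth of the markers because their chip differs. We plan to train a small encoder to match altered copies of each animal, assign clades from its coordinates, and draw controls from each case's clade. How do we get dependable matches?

Train the encoder with allele flipping as its principal augmentation, and add masking. Your matches depend on the clade calls, and wrong calls can let ancestry differences pass for disease associations. Masking alone may look ideal for a project with chip gaps, but in dense-panel clade assignment it gives around four times the held-out error of flipping. Turning up the masking does not make up the difference.

1. Reserve some labeled dogs for validation.
2. Whenever you generate a training copy, choose new flip and mask rates uniformly between near zero and 0.99. The rates need not be biologically plausible.
3. At the flip rate, replace 0 or 2 with 1, and replace 1 with 0 or 2 at equal odds. Mask next, then one-hot encode 0, 1, 2 and missing.
4. Pass the result through two convolutional and three dense layers, followed by a unit-length output in three dimensions.
5. Call one dog's copies a and p, and each other dog n. Center each trio by subtracting (a+p+2n)/4, then divide its members by the greatest remaining length. Minimize log(1 + Σ[exp(a·n − a·p) − exp(−2)]), with the sum taken over the other dogs.
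6. Fit masking-only and flipping-only models too, and repeat all three across seeds. Classify the reserved dogs by their three nearest training neighbors, both with full data and with the partner chip's gaps imposed.

There is good reason to retain masking here. In human genotypes, this encoder loses almost no accuracy to simulated gaps at 20% of markers when trained with both augmentations. The same hasn't been established for flipping alone, and step 6 will show how your own gaps behave.

Provided flipping beats masking by more than the spread among seeds, use the combined model. If not, take the one that best classifies your validation dogs. Then assign clades, draw controls within them, and run the epilepsy analysis on the original, unflipped calls.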